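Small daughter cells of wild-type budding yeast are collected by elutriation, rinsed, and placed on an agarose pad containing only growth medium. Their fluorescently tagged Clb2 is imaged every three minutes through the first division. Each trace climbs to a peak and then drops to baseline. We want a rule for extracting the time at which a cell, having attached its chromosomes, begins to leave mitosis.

Let C be background-subtracted Clb2 averaged over mother and bud. With synthesis rate s and degradation coefficient k, dC/dt = s − kC. APC/C activation raises k, and C falls once kC exceeds s.

Activation can follow either checkpoint satisfaction or slippage past unattached kinetochores. Slippage matters when attachment is badly delayed, as during or after prolonged nocodazole treatment. These cells built their spindles in growth medium alone, so the ordinary order of attachment followed by activation applies.

The rule is therefore to smooth C and take the first frame of sustained negative slope.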